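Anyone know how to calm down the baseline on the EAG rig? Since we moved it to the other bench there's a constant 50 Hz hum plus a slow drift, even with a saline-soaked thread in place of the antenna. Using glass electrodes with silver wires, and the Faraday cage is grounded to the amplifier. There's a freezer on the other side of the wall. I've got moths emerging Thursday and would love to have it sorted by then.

My bet is a missing earth or a ground loop from the move for the hum, and the electrodes for the drift. Leave the thread in and change one thing at a time.

1. Replace the thread and electrodes briefly with a resistor of 1 to 10 megohms. If the trace goes quiet, suspect the electrodes. If it still hums, suspect grounding or pickup.

2. Run everything from one power strip and have the socket's earth tested. Connect the cage, manipulators, microscope and any metal bench frame to one ground point at the amplifier. Never disconnect a protective earth.

3. Unplug nearby lamps and chargers, run the laptop on battery and keep input leads short. Switch the freezer off for a minute, remembering to restart it. If the hum drops, use another circuit or move the rig a couple of metres.

4. Rechloride both wires by cleaning them and soaking them in bleach for 15 to 30 minutes. Rinse, refill the capillaries with the same fresh saline, clear any bubbles and allow 20 minutes to settle.

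5. If drift persists, block draughts and sunlight, and humidify the airstream.

Should some hum survive until Thursday, a 50 Hz notch or 20 to 30 Hz low-pass filter is fine for ordinary EAG amplitudes, provided you keep the settings constant. Failing that, go back to the old bench.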